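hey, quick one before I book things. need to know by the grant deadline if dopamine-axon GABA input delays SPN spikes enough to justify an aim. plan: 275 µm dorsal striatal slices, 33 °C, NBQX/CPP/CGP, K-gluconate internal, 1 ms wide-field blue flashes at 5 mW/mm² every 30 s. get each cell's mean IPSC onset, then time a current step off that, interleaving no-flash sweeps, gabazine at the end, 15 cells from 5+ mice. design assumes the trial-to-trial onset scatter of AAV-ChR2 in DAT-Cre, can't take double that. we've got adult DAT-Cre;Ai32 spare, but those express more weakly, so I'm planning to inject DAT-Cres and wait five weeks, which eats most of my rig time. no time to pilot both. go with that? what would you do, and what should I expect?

The case for injecting rests on weaker expression producing more timing scatter. That reasoning comes from driving single cells near threshold, where a small photocurrent leaves spike timing at the mercy of noise. Here, a wide-field flash reaches many thin, high-resistance axons, and each SPN sums input from many release sites. Onset reflects the earliest of those events, so it can remain tight even when individual axons vary. Weaker expression may lengthen the mean latency, but timing the step from each cell's own mean absorbs that shift.

Ai32 could still fall short if the flash recruits very few axons. However, adults have had months to accumulate channel, and labelling should cover most dopamine axons without depending on injection placement. Thirty seconds also allows substantial channel recovery. Virus therefore offers an uncertain timing advantage at a definite cost in rig time.

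Other concerns apply to either preparation. GABA co-release tends to run down, but interleaved sweeps control for drifting excitability, and early trials will show the strongest effect. Dopamine itself could alter firing, which the final gabazine application helps distinguish. Low-chloride gluconate suits the spike question, but places chloride reversal near the SPN resting potential, where a tiny IPSC could make detection noise look like biological jitter.

As rough estimates, expect onset at 2 to 4 ms and a within-cell standard deviation of a few tenths of a millisecond, probably comparable to virus. The spike delay is less predictable and should be greatest when inhibition overlaps the final approach to threshold.

The better plan is to use the spare DAT-Cre;Ai32 adults now and skip the injections. As the one precaution, measure onset roughly 30 mV away from chloride reversal and compare the scatter with the design limit in the first three or four cells, which count towards the fifteen if they pass. Doubled scatter seems unlikely, though confidence is only moderately high, and any failure would show within days.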